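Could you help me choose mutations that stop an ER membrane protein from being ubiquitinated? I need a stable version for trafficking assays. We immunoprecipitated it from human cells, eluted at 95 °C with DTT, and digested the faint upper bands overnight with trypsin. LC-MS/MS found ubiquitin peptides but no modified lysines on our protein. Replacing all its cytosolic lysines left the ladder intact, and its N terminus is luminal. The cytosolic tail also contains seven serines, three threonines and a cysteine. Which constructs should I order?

The ladder persists without cytosolic lysines, which points towards an ester linkage that a lysine search would miss. Survival in DTT favours serine or threonine, although any cysteine conjugate could have been stripped. Map the sites before ordering constructs.

1. Make standards. Incubate an E2 and its active-site cysteine-to-serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, alongside reactions lacking ATP. When plentiful, both linkages can be identified even after boiling and in-gel digestion. Support for this is narrow and recovery is unknown, so check it in your hands.

2. Change your elution. This matters most, because faint bands leave little margin for loss. Use SDS at room temperature and omit thiols, substituting TCEP if necessary. Skip iodoacetamide, whose double adduct mimics diglycine. Compare heated and unheated aliquots on a gel.

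3. Digest sample and standard bands overnight with trypsin in 50 mM ammonium bicarbonate. Extract with 50% acetonitrile and 5% formic acid.

4. Search new and existing files for a variable 114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four. Demand accurate precursors, fragments that separate adjacent serines, and absence from unconjugated controls.

5. If the standards fail, fix the preparation. If only your protein fails, the long alkaline incubation may still be responsible. Try Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C. The benefit for diglycine is untested, so compare both digests on the standards.

6. Mutate the mapped residues singly and together, then recheck the ladder and protein turnover.

Do not treat undetected residues as unmodified. Ubiquitin may be spread thinly across the tail or sit on peptides that are hard to detect. If mapping stays blank, replace all eleven candidates in the lysine-free tail and restore them in groups.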